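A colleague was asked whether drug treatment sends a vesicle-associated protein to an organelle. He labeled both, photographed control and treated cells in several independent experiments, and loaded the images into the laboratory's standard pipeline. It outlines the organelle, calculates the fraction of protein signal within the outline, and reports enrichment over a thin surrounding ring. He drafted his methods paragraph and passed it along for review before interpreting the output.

The analysis assumes that recruited protein lands within the outline, and nothing yet shows that it does. Vesicles can gather immediately outside an organelle, leaving the fraction inside unchanged in every replicate. They can also fill the reference ring, making true recruitment read as depletion. Ral GTPases illustrate the risk, as they tend to form puncta next to mitochondria after CCCP but surround them after valinomycin.

The essential revision is to examine intensity profiles through the organelle for each treatment. Where the two channels peak together throughout, his overlap measure can stand. If any treatment separates the peaks, the whole comparison needs a measure of nearness.

For this, he should clean each channel with median and top-hat filters and make binary masks by thresholding. At every position of a sliding square window, he should count the organelle pixels, m, the protein pixels, p, and the pixels in their union, u. The score is min(m/p, p/m) × (m + p)/(2u), with zero for windows lacking either label. He should average the nonzero scores and run his statistics on the means of independent experiments.

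The window determines what counts as near. He should select it on separate pilot controls, doubling from 4 pixels to the width of a cell, and commit to the best-separating size before analyzing the test images. Otherwise, the tuning itself will overstate significance.

Since mask area affects the score and single-label windows are ignored, he should also try several thresholds and report how many windows drop out. Drugs can crowd organelles around the nucleus, so he should test whether real puncta are nearer to them than puncta redistributed at random in that same area. This is especially useful because the index is only lightly tested and has not been shown to outperform distances.

Higher proximity would support local accumulation, although it would leave contact and insertion unresolved. To report no detectable movement, he needs unchanged proximity as well as evidence that the drug worked.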